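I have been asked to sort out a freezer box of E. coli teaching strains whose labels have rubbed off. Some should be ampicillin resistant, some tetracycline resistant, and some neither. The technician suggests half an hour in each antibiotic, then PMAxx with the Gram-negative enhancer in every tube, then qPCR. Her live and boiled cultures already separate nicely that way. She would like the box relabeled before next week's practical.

Her controls never meet antibiotic, which matters because this dye reports permeability. After ampicillin, the enhancer can silence even resistant cells, so I could mislabel them susceptible while both controls pass. Tetracycline may need the enhancer to reveal susceptibility at all. I'll expose known resistant and susceptible strains to each drug, comparing no dye, dye alone, and dye plus enhancer. For each drug, I'll keep whichever dye condition preserves only the resistant signal, and include both exposed strains in every run. The evidence covers few strains, so my labels stay provisional until checked by broth microdilution.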